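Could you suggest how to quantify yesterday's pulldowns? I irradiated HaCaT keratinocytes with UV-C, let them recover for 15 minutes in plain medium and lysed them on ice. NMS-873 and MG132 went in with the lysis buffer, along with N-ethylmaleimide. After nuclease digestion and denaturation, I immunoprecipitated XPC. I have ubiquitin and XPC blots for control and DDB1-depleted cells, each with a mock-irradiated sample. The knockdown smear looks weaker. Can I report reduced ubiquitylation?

Yes, provided it survives normalization and replication. Treating living cells beforehand with p97 or proteasome inhibitors can suppress induced ubiquitylation even as protein accumulates on chromatin, probably by exhausting free ubiquitin. Findings on that are mixed, so check against vehicle if you ever pretreat. Your drugs arrived at lysis, after the response, and could not have starved it.

Proceed normally. Using unsaturated exposures, divide each smear by recovered XPC, express the ratios relative to mock-irradiated control, and compare UV induction across independent repeats. A consistently smaller rise supports your reading.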